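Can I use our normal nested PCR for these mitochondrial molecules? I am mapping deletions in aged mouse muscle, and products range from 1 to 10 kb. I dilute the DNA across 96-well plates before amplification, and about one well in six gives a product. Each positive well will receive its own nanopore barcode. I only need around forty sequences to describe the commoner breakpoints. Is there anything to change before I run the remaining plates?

Your normal nested PCR is suitable. Length competition becomes a question when short and long templates are amplified in the same tube. For scarce mixtures like that, four ten-cycle rounds, separated by bead cleanup and one-third transfer into fresh reagents, can keep the size range without fractionation.

With one well in six positive, your templates are already almost always alone. The Poisson mean is −ln(5/6), or about 0.18 amplifiable molecules per well, so roughly nine in ten positive wells began with one molecule. A 10 kb template has no shorter neighbor to compete with, and repeated purification would add work and opportunities for contamination.

Run about three plates in total, with negative controls and an extension long enough for the largest product. Set aside wells showing two bands or mixed sequences. Clean and barcode the others, then pool equal molar amounts, using fmol ≈ 1,515 × ng / length in bp.

Long molecules still fail more often even when alone, so be cautious about converting your breakpoint list into tissue frequencies.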